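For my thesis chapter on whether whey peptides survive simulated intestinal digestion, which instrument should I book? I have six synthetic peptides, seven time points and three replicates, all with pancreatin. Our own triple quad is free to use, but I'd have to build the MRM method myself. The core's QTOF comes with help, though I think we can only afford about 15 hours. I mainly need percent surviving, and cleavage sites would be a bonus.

Book the triple quad. Percent surviving is a targeted measurement, and your 126 samples at ten minutes each need 21 hours before blanks and standards, already beyond your QTOF budget.

With synthetic standards, allow about a week for the method:

- Infuse each peptide at about 1 µM, choose the strongest precursor, and optimise collision energy for three fragments. Skyline is free and helps with this.
- Start on C18 with 0.1% formic acid and 2 to 45% acetonitrile over six minutes, then wash and re-equilibrate.
- Quench aliquots with three volumes of cold acetonitrile containing 1% formic acid and an internal standard. Spin, then dilute with water so early peaks stay sharp.
- Make calibrators and time zero samples in already quenched pancreatin, because cleavage can start within seconds.

Report each peptide's area ratio to internal standard as a percentage of time zero, and include pancreatin alone and peptide without enzyme as controls. Run one pilot first, since you may need most of your time points in the first 15 minutes.

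If a peptide contains methionine, scan the pilot's first and last samples for its oxidised form (+16 Da), which is uncleaved but would count as digested. If it is appreciable, add transitions and sum both forms in every sample, checking their relative response with an oxidised standard. The control without enzyme may oxidise differently, so it cannot correct for this.

Then spend five or six QTOF hours on cleavage sites, using time zero, a partly digested sample and the endpoint for each peptide. Freeze spare aliquots as you go so that this needs no new digests.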